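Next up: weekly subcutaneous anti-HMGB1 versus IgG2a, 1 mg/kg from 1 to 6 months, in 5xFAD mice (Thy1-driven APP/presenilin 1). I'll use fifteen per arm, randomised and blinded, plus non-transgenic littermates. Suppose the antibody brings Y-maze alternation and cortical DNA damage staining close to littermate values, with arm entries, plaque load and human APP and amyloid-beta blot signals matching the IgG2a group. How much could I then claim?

Pathology in 5xFAD mice is driven by mutant APP and presenilin 1 expressed from the Thy1 promoter, whereas the antibody neutralises extracellular HMGB1, an inflammatory signal released by stressed cells. In any overexpression model, a treatment could appear protective simply by turning down the transgene. If that explained this rescue, human APP should fall, with amyloid-beta and plaques following over five months of dosing. All three match the IgG2a arm, so weakened transgene expression is not a credible explanation.

Matching arm entries mean that better alternation is unlikely to reflect altered activity. The isotype arm accounts for injections and general antibody exposure, and fifteen randomised, blinded animals per arm is a sound basis for detecting a large effect.

I could claim that anti-HMGB1, given from one to six months, largely preserves spatial working memory as measured in the Y-maze and limits cortical DNA damage staining in 5xFAD mice, without measurably reducing amyloid. Given the early start, this is prevention, and it supports a role for HMGB1 downstream of, or alongside, amyloid accumulation.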